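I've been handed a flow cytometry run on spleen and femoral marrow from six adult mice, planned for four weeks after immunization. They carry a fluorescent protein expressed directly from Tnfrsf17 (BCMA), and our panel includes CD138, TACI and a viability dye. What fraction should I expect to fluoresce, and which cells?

One gene is defining a population, which can mislead if the label also captures stages where that gene isn't exclusive. Constitutive BCMA-Cre does this, marking the whole mouse, probably through transcription at the 4- to 8-cell stages. That is why Cre predictions need expression data for each stage through early post-implantation.

But an embryonic pulse needs a permanent record to affect an adult measurement. These mice make the fluorescent protein straight from the locus, and any made in the embryo is long gone. Adult spleen and marrow are also exactly where this reporter is known to be specific.

I'll expect typically under 1% positive cells, with the CD138+TACI+ profile of antibody secretors, and run the panel as written.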